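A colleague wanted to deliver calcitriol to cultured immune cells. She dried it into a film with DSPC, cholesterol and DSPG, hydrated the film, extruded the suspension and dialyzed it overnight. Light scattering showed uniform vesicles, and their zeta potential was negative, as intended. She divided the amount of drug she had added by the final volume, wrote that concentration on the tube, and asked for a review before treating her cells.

Size and zeta potential look much the same whether liposomes hold plenty of calcitriol or almost none. Cholesterol-containing DSPC vesicles keep only about 2% through extrusion and dialysis, so her label is probably about fiftyfold too high. Substituting cationic DPTAP for DSPG would leave retention just as low.

Unless she needs a rigid membrane, she should remake the batch with unsaturated DOPC in place of DSPC and expect about 60% retention. The stock concentration in µM is 2.4 × micrograms added × fraction retained / final milliliters. For 100 µg in 2 mL, the change raises it from roughly 2.4 to 72 µM.

Those percentages rest on limited evidence, so she should assay drug and lipid by reversed-phase chromatography before extrusion and after dialysis. Dividing the final concentration by the initial one, corrected for volume changes, gives each recovery. Low drug recovery with good lipid recovery indicates poor loading. She should then dose by measured content, alongside free calcitriol and empty liposomes at the same lipid dose.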